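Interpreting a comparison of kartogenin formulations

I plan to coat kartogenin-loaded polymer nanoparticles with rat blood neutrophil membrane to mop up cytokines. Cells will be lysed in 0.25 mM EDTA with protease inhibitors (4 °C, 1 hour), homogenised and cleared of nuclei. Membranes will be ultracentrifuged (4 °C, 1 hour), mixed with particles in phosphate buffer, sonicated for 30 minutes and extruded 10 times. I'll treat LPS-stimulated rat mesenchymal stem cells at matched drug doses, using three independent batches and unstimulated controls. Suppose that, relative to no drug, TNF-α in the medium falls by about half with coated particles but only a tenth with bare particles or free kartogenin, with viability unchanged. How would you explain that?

If this result were to mislead you, the first step I would revisit is membrane preparation, because neither viability nor unstimulated controls show whether the receptors survived. Thirty minutes of sonication could denature proteins if the sample heats. However, cold lysis with inhibitors is protective, and membrane-anchored receptors generally stay with the bilayer through homogenisation and extrusion. Damage would have to be extensive to abolish binding, and it would tend to make coated particles behave like bare ones. It is a poor explanation for their greater effect across three batches.

A second possibility is that granule proteases pellet with the membranes and digest TNF-α, which would leave viability looking normal. They would have to survive the inhibitors and processing, then remain active in culture. If your medium contains serum, its antiproteases make that an unlikely main cause. In serum-free medium I would check it directly.

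The third risk is reading less TNF-α in the medium as better drug delivery or reduced secretion. The coat can bind TNF-α itself, and its LPS-binding proteins can intercept some of the stimulus. Cytokine concentrations are usually picomolar, so modest binding capacity could matter. Improved delivery is possible, but the weak effects of free drug and bare particles give it little support.

The likeliest explanation is therefore the one you designed for: the neutrophil membrane acts as a decoy, mopping up TNF-α and probably some LPS, while kartogenin contributes a small reduction. The extra fall, from about 90% to 50% of the no-drug level, depends on the coating, although it doesn't establish that the cells make less TNF-α. To apportion the mechanisms, test drug-free coated particles, which I expect to retain most of the effect, and incubate particles with a known amount of TNF-α without cells, measuring what remains after pelleting them.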